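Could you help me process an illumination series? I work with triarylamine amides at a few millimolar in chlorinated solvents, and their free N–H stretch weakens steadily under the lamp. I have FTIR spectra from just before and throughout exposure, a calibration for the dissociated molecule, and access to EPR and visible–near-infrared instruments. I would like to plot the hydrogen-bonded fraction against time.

Label every illuminated point as a maximum. Light oxidises these compounds, and the radical cations appear to form mixed-valence aggregates with neutral molecules. A few percent of radicals can thus remove several times their share of free N–H absorbance without necessarily adding hydrogen bonds. Deducting the radical fraction does not correct this.

1. Calculate α = 1 − A/(cℓε) from the free N–H area, total concentration, path length and integrated absorptivity of the dissociated neutral molecule.
2. Plot the dark value as an estimate and later values as upper bounds, alongside radical contents from EPR against TEMPO.
3. Overlay normalised time courses for N–H loss, radical content, and absorption at 1566 cm⁻¹ and 820 nm. If they match, oxidation may explain the loss.
4. Exclude the oxidation bands near 3200 and 1566 cm⁻¹ as evidence of bonding. Claim assembly only if bands near 3290 and 1655 cm⁻¹ outgrow a dark control of identical age and thermal history, and prompt scattering agrees.

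These assignments rest on few compounds, so verify them with your own kinetics.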